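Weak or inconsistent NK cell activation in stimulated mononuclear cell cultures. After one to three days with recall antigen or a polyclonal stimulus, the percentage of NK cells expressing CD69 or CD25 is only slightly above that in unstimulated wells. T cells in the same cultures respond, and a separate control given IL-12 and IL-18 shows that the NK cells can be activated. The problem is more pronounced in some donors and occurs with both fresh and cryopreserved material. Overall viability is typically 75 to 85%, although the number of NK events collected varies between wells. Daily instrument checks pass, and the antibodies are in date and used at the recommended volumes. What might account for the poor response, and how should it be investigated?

My best bet is insufficient cytokine help. NK activation here is largely indirect, requiring T cell IL-2 plus monocyte IL-12 and IL-18, and your control bypasses both sources. I'd consider these causes in order:

- IL-2 may be limiting, especially in donors with few antigen-specific T cells. Try adding 10 to 20 IU/mL, or IL-15 at 0.5 to 1 ng/mL.
- Monocyte help may be weak. Check CD14 frequency, avoid losing adherent cells during resting, and use 200,000 to 400,000 cells per round-bottom well.
- Timing or gating may hide responders. Read CD69 at 18 to 24 hours and CD25 at 24 to 48. Include blasts, exclude dead cells, and aim for 2,000 NK events or more, examining CD56-bright and CD56-dim cells separately. NK cells can pick up CD3 from activated T cells, so a CD3-negative gate may lose responders, though how many in mononuclear cultures is uncertain. Check your files for activated CD56-positive singlets just outside that gate.
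- Donors may simply differ, since CD57-positive and CMV-associated adaptive NK cells respond less to cytokines.

Test one good and one poor donor with stimulus alone, plus IL-2, or plus a barely activating dose of IL-12 and IL-18, including matched wells without stimulus. Rescue beyond the cytokine-only response points to limited T cell or monocyte help, respectively.

If neither helps, stain for CD57 and NKG2C and try IFN-gamma as the readout. If stimulation increases CD3-positive, CD56-positive events, add back purified, dye-labelled autologous NK cells before stimulating and gate on the dye, since some T cells also express CD56. If unstimulated CD69 is already high, test another serum lot first.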